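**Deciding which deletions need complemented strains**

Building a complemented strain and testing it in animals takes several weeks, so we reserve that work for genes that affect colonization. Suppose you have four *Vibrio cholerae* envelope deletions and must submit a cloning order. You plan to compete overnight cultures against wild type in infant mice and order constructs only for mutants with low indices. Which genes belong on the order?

An order based on overnight indices could omit an important gene. A *V. cholerae* envelope mutant can colonize pups almost normally from stationary phase but roughly 50-fold worse from exponential phase.

1. Prepare both overnight and OD600 0.2 to 0.3 cultures, because growing cells can reveal hidden defects.
2. Dose separate groups with phase-matched 1:1 mixtures of mutant and wild type, so that competitors start alike.
3. Divide output ratios by their own input ratios, since mixtures vary.
4. Order constructs for every mutant clearly impaired in either phase, because either defect merits complementation.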